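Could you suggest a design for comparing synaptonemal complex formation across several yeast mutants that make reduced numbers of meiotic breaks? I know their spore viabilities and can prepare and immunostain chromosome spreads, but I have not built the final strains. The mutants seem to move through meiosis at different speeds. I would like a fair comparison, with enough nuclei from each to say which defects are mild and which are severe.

Keep NDT80 wild type when you build the strains, and use Red1 staining to find comparable nuclei. Holding everything in prophase with ndt80Δ looks like the natural answer to uneven timing, but it changes the trait you are measuring. Given a long hold, certain severe mutants go from scarcely any synaptonemal complex (SC) to some in the great majority of nuclei, probably by accumulating more breaks. Others remain poor. Differences can therefore shrink, grow or reverse under the very same arrest, while the wild-type control gives no sign of trouble.

Construct isogenic diploids homozygous for each allele, avoiding other prophase blocks too. Sporulate them all at one fixed temperature, because many such alleles are cold sensitive.

Handle the different speeds with a preliminary time course per strain, and collect when Red1-positive nuclei and SC are most abundant. For SK1 at 30°C, hourly sampling from 3 to 7 hours is a sensible first guess. Slow backgrounds may need about 15 hours at 31.5°C or 30 hours at 18°C.

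Label spreads for both Red1 and Zip1. Red1 accumulates during prophase and disappears by meiosis I, so choose a minimum of 100 nuclei per sample on that signal. Make up any shortfall with additional slides.

Count nuclei with no Zip1 line or just one as lacking SC, since polycomplexes can mimic a line. Two or more lines indicate partial SC, and lines filling the nucleus indicate full SC. Present both (partial + full) / Red1-positive nuclei and full / (partial + full).

Verify the ranking just before and after your chosen harvest. It should also broadly follow crossing over in unarrested cells at the same temperature. Measure this physically or with spo13 dyads, as four-spore-viable tetrads can exaggerate it about twofold in severe mutants.

Whether brief arrest biases SK1 is not established, since the evidence concerns lengthy cold arrest in a slower background. To learn what extra time does for your mutants, run arrest separately with NDT80 counterparts.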